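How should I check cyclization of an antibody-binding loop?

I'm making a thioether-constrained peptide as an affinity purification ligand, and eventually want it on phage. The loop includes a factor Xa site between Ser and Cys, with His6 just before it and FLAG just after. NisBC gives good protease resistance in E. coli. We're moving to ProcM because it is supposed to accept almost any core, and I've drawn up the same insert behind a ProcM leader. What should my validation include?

The FLAG right next to your loop is what I would change before ordering. ProcM sees your tags as part of its substrate, and its reputation comes from natural cores. A FLAG-bearing peptide can cyclize well with NisBC and not at all with ProcM, correct leader included. Switching to the more neutral HA can rescue it.

1. Look over everything after the leader, including linkers, for concentrated charge near the ring.
2. Make HA/His6 your main construct. Run the FLAG design beside it, knowing it may fail.
3. Capture through His6 and detect the opposite tag, with and without factor Xa. Percent resistance is 100 × digested signal / mock-digested signal.
4. Measure background with no synthetase, with Ser changed to Ala, and with Cys changed to Ala. Add a Ser-to-Thr variant. Dehydrated threonine cyclizes less readily on its own, so lower but persistent resistance argues for enzymatic closure.
5. If you see only background, exchange charged tags before touching the loop or dropping ProcM. Should that fail, express a natural substrate and look for an 18 Da loss per dehydrated site. Ring closure adds no further mass shift, so confirm it by fragmentation.
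6. Repeat the assay on phage. Join the precursor through a linker to the C-terminus of pIII, which remains in the cytoplasm with the enzyme before assembly. Conventional Sec-exported N-terminal fusions are liable to display no ring, probably because export is too fast or excludes cyclized peptides.

The basis for preferring HA is limited. Charge is a plausible explanation, but there is no known cutoff, and it is unclear whether dehydration or cyclization suffers. FLAG may be fine at a greater distance or with another enzyme. Your paired constructs will tell you what holds for this ligand.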